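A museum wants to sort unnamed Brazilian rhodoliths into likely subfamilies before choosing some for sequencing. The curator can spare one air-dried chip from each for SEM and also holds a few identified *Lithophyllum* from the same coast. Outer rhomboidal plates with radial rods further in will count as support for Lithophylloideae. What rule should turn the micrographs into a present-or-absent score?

A micrograph samples one tissue, whereas the score describes an entire plant. Recognisable plates therefore demonstrate presence, but failing to recognise them implies absence only if that tissue represents the rest.

That condition fails in Mediterranean *L. racemus* and *L. pseudoracemus*. Their air-dried fractures reveal regular rhomboids in the hypothallus, while the same individual's perithallus, and often its epithallus, looks irregular.

Why should that be? Dissolution and recrystallization might blur the perithallial plates, or the tissues might just break differently. Both are only possibilities, and the rule doesn't depend on choosing between them.

The contrast isn't established for Brazilian material, and labs have obtained differing results, so start with the identified specimens. Image walls between filaments in each of the three tissues, holding fracture and magnification fixed. Shuffle the unlabelled pictures, score them, and see how often each tissue yields clear rhomboids.

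For the unnamed chips, inspect outer crystallites face-on in the epithallus and meristem. Score distinct rhomboids as present, and send doubtful chips back for a look at the hypothallus before any is scored absent.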